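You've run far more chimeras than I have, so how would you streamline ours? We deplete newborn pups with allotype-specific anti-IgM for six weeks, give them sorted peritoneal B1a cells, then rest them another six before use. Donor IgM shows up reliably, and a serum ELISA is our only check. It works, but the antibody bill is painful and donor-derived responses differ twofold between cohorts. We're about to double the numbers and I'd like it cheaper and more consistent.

I'd keep the model, buy the antibody in bulk and standardize the graft. One large lot, contract-produced or grown from the hybridoma if you can obtain it, usually costs far less per milligram and removes lot variation. Check endotoxin and freeze single-use aliquots.

- Titrate before scaling up. About 100 µg twice weekly is typical, so compare your dose with half in a few litters. Shortening treatment is riskier because host B1 cells can return.
- Transfer a fixed number of viable cells within the first few days of life, pooled from age- and sex-matched donors. Use a fine needle, withdraw slowly and record leaks.
- Add flow cytometry, because donor IgM in serum doesn't tell you which cells engrafted. Check blood for host B cell recovery before use, then lavage and spleen at endpoint for both allotypes, CD19, CD5, CD43 and CD23. Variable host recovery could explain your spread, as could B1a grafts becoming mixed through B1b outgrowth or CD5 loss. That drift may not occur in your pups, so count donor B1a and B1b cells separately in one cohort and see whether responses follow either count.
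- Include a reference serum on every plate and spread treatments across litters, since twofold differences can easily be assay or litter effects.

If you don't need B1a specifically, about five million unsorted peritoneal cells per pup saves the sort. Adult irradiation chimeras given host marrow and donor B1 cells avoid the antibody entirely, but suit you only if neonatal development doesn't matter. Overlap one cohort with your current protocol before switching.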